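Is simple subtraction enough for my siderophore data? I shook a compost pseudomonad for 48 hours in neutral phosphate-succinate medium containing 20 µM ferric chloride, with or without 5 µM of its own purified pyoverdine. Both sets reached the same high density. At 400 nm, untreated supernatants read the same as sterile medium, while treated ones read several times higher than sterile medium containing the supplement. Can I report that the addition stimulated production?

Yes, you can. This comparison misleads when untreated cells are already making abundant pyoverdine for lack of iron, as can happen with a couple of micromolar ferric chloride in neutral phosphate medium. The supplement then delivers iron and appears inhibitory, and fresh ferrous sulfate is the way to get a repressed baseline. Your untreated cultures grew well and read the same as the blank, so you already have that baseline and have no reason to change salts.

Carry on with the ordinary calculation. For a 1 cm cuvette, divide each blank-corrected absorbance by 0.019 to get pyoverdine in µM, and take away 5 µM for the treated flasks. Compare net production between the groups, and report the difference with its uncertainty across independent cultures. Your matching densities rule out extra growth as the explanation. Iron withholding is also unlikely, since one-to-one binding lets your dose capture only a quarter of the iron.

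Say that added pyoverdine stimulated synthesis under these conditions. Showing that a receptor carries the signal would take further experiments.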